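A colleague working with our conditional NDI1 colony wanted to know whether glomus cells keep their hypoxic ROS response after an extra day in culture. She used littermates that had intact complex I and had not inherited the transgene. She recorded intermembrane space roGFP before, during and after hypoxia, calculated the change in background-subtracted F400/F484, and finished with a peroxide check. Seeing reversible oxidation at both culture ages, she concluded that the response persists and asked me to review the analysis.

Her reading is sound. I would ask for matrix recordings if these cells expressed NDI1, since that enzyme faces inward and can turn a hypoxic drop in matrix ROS into an increase behind an ordinary-looking intermembrane space trace, even with complex I intact. Her animals never inherited it, however, so their cells use only the native respiratory chain. The customary probe suits her question, and recovery together with the peroxide check supports the measurement. She can report that the response survives the extra day and continue with her protocol.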